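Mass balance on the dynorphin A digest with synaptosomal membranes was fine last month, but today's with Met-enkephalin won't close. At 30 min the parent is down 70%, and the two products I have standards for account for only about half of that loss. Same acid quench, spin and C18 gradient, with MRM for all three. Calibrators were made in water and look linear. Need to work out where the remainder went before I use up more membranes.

My best bet is that the remainder is in products I'm not monitoring, since MRM only sees the three compounds I specified. Aminopeptidases release free tyrosine and the des-Tyr peptide, neprilysin and ACE cut the 3-4 bond, and dipeptidyl peptidase III cuts the 2-3 bond. Those fragments are degraded further, so my two products may just be intermediates, and the smallest pieces could elute in the void.

Next likeliest are ion suppression and methionine oxidation. Linear calibrators in water say nothing about response in quenched membranes, and early eluting products would read low. Methionine oxidation, which wasn't possible with dynorphin A, can hide a sizeable share of uncleaved parent from my MRM. After those comes loss of parent to the pellet.

I can check most of this without new membranes. First I'll spike all three standards into leftover supernatant, at roughly their measured concentrations. Recovery below about 80% points to suppression, which calls for dilution or matrix matched calibrators. Then I'll rerun the zero and 30 min samples in full scan, about m/z 70 to 650, starting at 0 to 2% organic on a column that tolerates it. I'll look for tyrosine at 182, phenylalanine at 166, methionine at 150, the des-Tyr peptide at 411 and oxidised parent at 590 (usually eluting earlier) and 606. Anything that grows gets an MRM, and free tyrosine is a cheap standard. If oxidation is substantial, I'll measure oxidised parent in every aliquot and add it to the unmodified parent as uncleaved peptide, checking its response with a deliberately oxidised standard. I'll also use fresh stock and run samples cold and promptly, though that won't stop oxidation during incubation.

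I'll also compare time zero with the nominal concentration. A shortfall despite good spike recovery suggests binding, so I'll extract any saved pellets with acidified 50% acetonitrile.

For the balance, I'll work in moles and count only species containing tyrosine, including oxidised forms, so each parent is counted once. If it still won't close, I'll run one small digest at 0, 5, 10 and 30 min, with and without about 50 µM bestatin, plus boiled membranes. Better closure with bestatin implicates aminopeptidases, while loss of summed parent with boiled membranes suggests binding. I won't use boiled or buffer controls to correct for oxidation, since its extent may differ with active membranes.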